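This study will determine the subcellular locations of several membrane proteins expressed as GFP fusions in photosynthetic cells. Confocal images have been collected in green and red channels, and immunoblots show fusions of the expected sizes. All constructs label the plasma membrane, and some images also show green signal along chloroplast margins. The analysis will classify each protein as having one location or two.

The emitter at the chloroplast margin will be identified before any protein is assigned to the envelope. At ordinary GFP settings, chloroplast autofluorescence can trace the organelle's edge, so neither a crisp margin nor the red emission peak of chlorophyll will count as evidence for GFP. The blots show that the fusions are intact but cannot identify the source of this light.

1. We will measure green-channel fluorescence lifetimes at the margin, the chloroplast interior and a stretch of labeled plasma membrane away from chloroplasts. GFP typically gives 2–3 ns and autofluorescence usually less, but the internal references will govern interpretation. If lifetime imaging is unavailable, we will use spectral unmixing with reference spectra from GFP and unlabeled chloroplasts.
2. Cells without GFP will be recorded and displayed with identical power, gain and contrast. Evidence on this artifact is limited and qualitative, so its brightness must be measured on our instrument.
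3. We will scan excitation and emission to maximize GFP relative to chloroplast background, then reimage each construct. Excitation at 482 nm with detection at 525–542 nm will be the provisional starting point.
4. We will verify that plasma membrane GFP remains bright. Margins that disappear while this reference persists, or that lack GFP's lifetime, will be scored as autofluorescence.
5. Only margins identified as GFP will proceed to marker imaging or immunogold labeling, which will distinguish the envelope from neighboring membranes and cytosol. Envelope proteomics will carry little weight because plasma and vacuolar membranes can contaminate those fractions.

Unresolved constructs will be reported as plasma membrane proteins with possible chloroplast autofluorescence. Negative results will be worded as "no detectable envelope GFP," since small amounts could be missed. No transport function will be inferred from location alone.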